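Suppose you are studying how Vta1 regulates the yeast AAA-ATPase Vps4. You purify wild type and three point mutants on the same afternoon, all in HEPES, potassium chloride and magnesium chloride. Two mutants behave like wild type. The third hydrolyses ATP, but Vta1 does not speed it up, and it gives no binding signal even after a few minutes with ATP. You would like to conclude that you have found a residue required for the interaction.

Look at that buffer: it contains no nucleotide. Variants tolerate this differently, so identical handling can make one look dead and hide a defect in another. A few minutes with ATP need not erase that history, and your two assays may agree simply because they share a preparation.

So grow all four again, including the normal-looking mutants, and split the cells before lysis. Purify half as before, and half with 1 mM ADP in every buffer, right through size exclusion. Change nothing else. Record yields, measure protein by Bradford because ADP absorbs ultraviolet light, and equalise final ADP across assays.

Now measure basal rate, rate with saturating Vta1, and their ratio. Follow binding and release with matching ATP in sample and running buffer. Compare each mutant with wild type purified the same way, using independent preparations.

If either version binds, that mutant can bind. If both fail, you have firmer grounds to blame the mutation. Report both, because we don't know which better represents the cell. The evidence comes from one enzyme, so pilot both conditions first.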